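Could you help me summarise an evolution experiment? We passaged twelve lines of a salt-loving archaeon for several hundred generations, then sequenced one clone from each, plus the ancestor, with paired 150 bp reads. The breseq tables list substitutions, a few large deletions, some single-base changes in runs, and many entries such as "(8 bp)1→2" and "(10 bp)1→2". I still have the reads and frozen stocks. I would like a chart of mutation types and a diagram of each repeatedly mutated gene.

Your chart depends most on those "1→2" entries, because each may represent a whole insertion sequence (IS). Haloarchaea often carry active elements, and many of these copy a few target bases as they insert, ending up between the two copies. Short reads cannot span the element, and breseq may list the copied bases without naming it. A literal tally would put transposition in the small-indel column and understate the added DNA about a hundredfold.

1. Set aside calls shared with the ancestor, then flag every short sequence going from one copy to two. Changes within homopolymers or existing repeats usually reflect slippage.
2. Compare the lengths with the target duplications of your organism's elements. About 8–11 bp is a guide from Halobacterium. If yours are unknown, look for lengths recurring at unrelated loci.
3. Enter matches, including multiples of three, as probable IS insertions.
4. Examine the reads, with their clipped ends and mates. Flanks leading into opposite ends of an element indicate insertion. Reads holding both adjacent copies, with unique sequence on either side, indicate a true tandem duplication.
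5. Amplify the genes you will draw, and representatives of each length, beside the ancestor. Use unique flanking primers and enough extension time for several kilobases. An element usually adds 0.5–2 kb, occasionally over 3 kb, while a tandem duplication barely moves the band.
6. Sanger-sequence both ends for identity, orientation and repeats, since duplication length cannot name the element.
7. Draw each affected gene as interrupted, with the element between the repeats. Its length is the ancestral length plus the element plus one target.

In the chart, count each duplication and its associated junctions once, and shade confirmed and inferred insertions differently. The length rule has limited support and no known error rate, so let your reads and PCR overrule it.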